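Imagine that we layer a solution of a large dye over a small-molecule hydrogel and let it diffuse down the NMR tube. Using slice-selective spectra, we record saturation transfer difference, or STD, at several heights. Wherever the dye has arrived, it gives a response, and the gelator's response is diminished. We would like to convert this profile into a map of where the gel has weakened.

Those slices could be softer, stiffer or unchanged. Fibres have no fixed site count, so even a large, exchanging dye may join them, and slower release lowers gelator STD just as extra dissolved gelator does. Prepare uniform gels matching several heights, plus a dye-free control at equal gelator concentration. Measure dissolved gelator by quantitative proton NMR, and seek rigid dye by carbon-13 cross-polarisation magic angle spinning on wet samples. Broad dye peaks with less dissolved gelator suggest co-assembly and possible stiffening. More dissolved gelator suggests softening. Evidence is limited, so confirm by rheology.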